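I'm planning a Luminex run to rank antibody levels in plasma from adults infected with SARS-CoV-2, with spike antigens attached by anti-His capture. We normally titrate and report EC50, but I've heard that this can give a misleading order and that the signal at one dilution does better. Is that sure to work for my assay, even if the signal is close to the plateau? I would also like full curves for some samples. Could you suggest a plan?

Yes, you can rely on it for the assay you describe. With that platform, capture method and kind of plasma, single-dilution signal and area under the curve (AUC) both agree well with the Roche Elecsys S test. Expect weak or no agreement from EC50. Even a near-plateau signal ranks samples well, and the plateaus themselves can sit orders of magnitude apart.

The explanation is less certain than the advice. EC50 probably fails because it finds the middle of each curve regardless of height, though unreliable fitting of weak or noisy curves could also be to blame. Why the plateaus differ is unknown. You don't need either question settled to proceed.

Here is how I would run it.

1. Mix antigen-free beads into every well, so each sample has its own measure of nonspecific binding.
2. Put a titration of pooled positive plasma on every plate. Use it to follow drift and, when needed, to calibrate against a reference standard.
3. Test the samples at 1/100. I can't promise that this is the optimum, but it is workable and gives near-maximal signal. Going more concentrated adds noise and risks a prozone, where excess antibody depresses the reading.
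4. For each antigen, compute log(antigen-bead signal / empty-bead signal) and sort the samples on that value.
5. Where you want curves, make eight fourfold dilutions beginning at 1/25. Subtract the empty-bead readings and integrate over the same log-dilution range for every sample. Compare those samples by AUC.

Present the results as rankings, since a sample twice as bright need not contain twice as much antibody. A later move to vaccine sera, non-spike antigens, direct coupling, another pathogen or another bead platform would call for a check against an independent quantitative assay.

Your present experiment needs no such pilot. Go ahead at 1/100, and use AUC for the samples you titrate.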